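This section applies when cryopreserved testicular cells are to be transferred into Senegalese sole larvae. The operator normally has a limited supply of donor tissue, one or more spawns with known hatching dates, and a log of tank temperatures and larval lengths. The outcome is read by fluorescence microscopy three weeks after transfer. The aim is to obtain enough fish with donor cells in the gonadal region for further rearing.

1. **Book the session for the beginning of metamorphosis.** This is the most consequential decision, and it means about day 10 after hatching at 22 °C. Approximately a quarter of recipients then incorporate cells, whereas earlier and later stages yield less than half as many. Immature immunity is therefore no reason to choose the youngest fish. The gonad may be receptive only briefly, although the mechanism is unknown.

2. **Allow for temperature.** Cold slows development, so predict the date from facility records. Failing those, days ≈ 220 / temperature in °C provides an unvalidated first guess.

3. **Confirm the stage by daily inspection.** Dates are only a guide. Suitable larvae measure close to 5.2 mm and may show early eye migration, but have not fully settled.

4. **Set the batch size.** Use larvae injected = positives wanted / (survival × 0.27), and add a reserve because both survival and uptake vary.

5. **Start from frozen fragments.** They retain better membrane integrity than suspensions in our medium, which is L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Dissociate the thawed tissue and label it with PKH26 so that donor cells can be traced.

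6. **Immobilise and inject.** One minute in seawater containing 75 mg/L MS-222 keeps larvae still. Introduce about 13 nL intraperitoneally, using a ground needle with a 40–60 µm opening to pass cells through a small wound.

7. **House replicates at about 20 °C.** Include uninjected siblings of equal age, because natural deaths and autofluorescence could otherwise be attributed to the transfer.

8. **Score at three weeks.** Divide the number with labelled cells in the gonadal region by the number inspected. Log survival separately to distinguish losses from poor uptake.

9. **Interpret cautiously.** Labelling does not establish future gamete production, and support for the exact timing is sparse. Try adjacent days if yields disappoint. For another species, first compare stages before, during and after metamorphosis over several spawns.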